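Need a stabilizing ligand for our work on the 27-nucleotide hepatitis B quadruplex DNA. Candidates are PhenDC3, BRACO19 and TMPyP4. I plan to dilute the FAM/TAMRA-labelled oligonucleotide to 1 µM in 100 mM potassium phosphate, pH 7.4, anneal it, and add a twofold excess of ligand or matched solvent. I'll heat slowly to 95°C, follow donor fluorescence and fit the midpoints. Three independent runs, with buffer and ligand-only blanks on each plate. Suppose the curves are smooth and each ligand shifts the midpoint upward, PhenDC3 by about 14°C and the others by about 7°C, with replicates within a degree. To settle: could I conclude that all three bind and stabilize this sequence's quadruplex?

Your signal reports the separation of FAM from TAMRA as the strand unfolds, so a higher midpoint means that the ligand favours the folded state. These ligands can also quench fluorescence, particularly TMPyP4, and ligand-only blanks won't reveal that. However, constant quenching changes the amplitude without moving the midpoint. Faking 7°C would take a strongly temperature-dependent effect, which would usually distort the curves or baselines. Without stabilization, you'd expect the normalized transitions to overlay the solvent control.

The dyes could also contribute to binding, since they offer aromatic surfaces near the terminal quartets. To overturn your conclusion, though, they would have to supply essentially all the stabilization. That is unlikely for three chemically different, established quadruplex ligands at only twofold excess in 100 mM potassium phosphate. The labels could more plausibly alter the shifts by a few degrees.

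So yes, you could reasonably conclude that all three bind and stabilize this quadruplex under these conditions. I'd take PhenDC3 forward as the strongest stabilizer and treat the other two as tied. The shifts don't measure affinity or selectivity over duplex DNA, and a circular dichroism melt would give you the exact shift for the unlabelled sequence if you need it.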